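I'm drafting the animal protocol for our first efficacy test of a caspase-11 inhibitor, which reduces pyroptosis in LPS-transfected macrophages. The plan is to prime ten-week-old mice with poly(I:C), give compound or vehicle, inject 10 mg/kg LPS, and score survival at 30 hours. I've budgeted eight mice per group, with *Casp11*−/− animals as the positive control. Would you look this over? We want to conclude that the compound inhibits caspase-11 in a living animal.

The change that matters most is your LPS dose. Poly(I:C) induces caspase-11 without help from TLR4, yet death at 10 mg/kg can still require both proteins. Your design could give a pure TLR4 antagonist a perfect score. You need a challenge that is lethal even when TLR4 is missing.

1. Give 10 mg/kg poly(I:C) intraperitoneally, wait seven hours, and inject ultrapure *E. coli* O111:B4 LPS by the same route. Use PBS. Keep the Opti-MEM from your transfections out of it, since its insulin makes tiny LPS doses lethal through hypoglycemic shock involving TLR4 and complement.

2. Pilot doses around 25 mg/kg in primed wild-type, *Tlr4*−/− and *Casp11*−/− mice, using the lot reserved for the main experiment. Support for that number is thin, so let your pilot decide.

3. Adopt the lowest dose at which *Tlr4*−/− mice reliably meet your approved humane endpoints, provided *Casp11*−/− mice retain an advantage. Perhaps only a quarter of those will survive. Backing off to improve that control risks restoring the TLR4 requirement. If the two conditions never coincide, survival cannot support your claim in this colony.

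4. Extend observation beyond 48 hours and record body temperature. Wild-type mice usually succumb within a day, but those without TLR4 can take two, so a 30-hour cutoff would count postponed deaths as rescues.

5. Enlarge the groups. A selective inhibitor should do no better than knockouts run alongside it, and distinguishing 25% survival from zero at 80% power needs about 25–30 mice per group. Use your pilot survival times to size a log-rank test.

6. Run compound and vehicle in both wild-type and *Tlr4*−/− mice, with an inactive analog if you have one. Benefit in the knockouts is the decisive comparison, because TLR4 still speeds death at this dose.

7. Add binding or enzyme assays. Blocking gasdermin D could explain both mouse protection and your macrophage result.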